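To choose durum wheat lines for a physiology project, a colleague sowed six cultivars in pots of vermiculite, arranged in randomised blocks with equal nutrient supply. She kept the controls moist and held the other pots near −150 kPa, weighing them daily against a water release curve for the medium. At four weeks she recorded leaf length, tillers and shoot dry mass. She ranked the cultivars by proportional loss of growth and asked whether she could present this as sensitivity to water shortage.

The first thing to settle is whether drying also made the medium harder to penetrate. In mineral soil it often does. Loosely packed loamy sand can go from about 0.3 to 1 MPa by −200 kPa, and wheat makes shorter leaves and fewer tillers at 0.75 MPa even with plenty of water. A screen in such soil calls for resistance readings, root diameters, a check on what governs transpiration, and a comparison with plants in wet, loaded sand.

Her plants grew in vermiculite, which barely hardens as it dries. The treatment therefore reduced water availability without appreciably impeding the roots. That extra work is unnecessary, and she can proceed in the ordinary way.

1. She should confirm from the daily weights that all cultivars experienced similar matric potentials. Larger plants empty their pots sooner and can look more sensitive simply because they were drier between waterings.

2. She should divide each cultivar's mean in dry pots by its mean in moist pots, trait by trait. This keeps a naturally small cultivar from being mistaken for a badly affected one.

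3. She should fit block, cultivar, watering and the interaction of cultivar with watering, using the pot as the experimental unit. Taking logarithms of leaf length and shoot mass makes the interaction a test of proportional losses. Tillers are better handled with a model for counts.

4. She should present the ratios with confidence intervals and leave cultivars tied where the data cannot separate them. Each trait needs its own ranking, because leaves and tillers need not respond alike.

Her interpretation is sound. A cultivar with a clearly greater proportional loss can be described as more sensitive to moderate water shortage. The report should state the medium, the matric potential and the age of the plants, since growth at four weeks does not establish grain yield.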